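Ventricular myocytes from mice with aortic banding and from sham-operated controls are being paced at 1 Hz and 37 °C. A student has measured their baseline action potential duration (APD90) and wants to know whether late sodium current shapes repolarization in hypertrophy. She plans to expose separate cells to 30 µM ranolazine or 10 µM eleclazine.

**1. Should both blockers shorten APD90?**

No. Expect ranolazine to prolong it despite inhibiting late current. IKr is minimal in mice, so other targets are the presumed cause.

**2. Which drug better addresses her question, and will sham cells respond?**

Eleclazine does, being more selective. Sham cells should shorten too, since basal late current seems to affect repolarization.

**3. What should she compare?**

She should compare percentage changes with eleclazine between banded and sham cells, alongside time-matched vehicle. Evidence is scant and comes from other mice, so pilot recordings should confirm both drugs' directions.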